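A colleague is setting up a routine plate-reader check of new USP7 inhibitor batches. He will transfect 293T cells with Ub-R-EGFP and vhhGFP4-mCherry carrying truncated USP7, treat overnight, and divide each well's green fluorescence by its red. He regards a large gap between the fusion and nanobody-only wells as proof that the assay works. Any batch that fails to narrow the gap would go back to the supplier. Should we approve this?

As written, this could reject good material. The tightly bound fusion can keep the reporter stable even when USP7 is catalytically dead, and potent inhibitors can have little visible effect. That happens within the cells, so reading whole wells does not avoid it. His large gap offers no assurance, since the comparison removes an entire protein domain along with its activity.

Two changes matter most. He should add matched dead-fusion wells to every plate, and introduce R35Q into each vhhGFP4 construct. That substitution brings back inhibitor sensitivity. It can roughly halve stabilizing activity, so he should confirm that the reader still detects the signal comfortably. Switching to a different binder would call for its own dead-fusion test before any weakening.

He should then verify similar mCherry levels across wells and apply a trusted lot of FT671 at 10 μM for at least 16 hours, reading 24 hours after transfection.

Approve the check once dead-fusion wells are near baseline and the trusted lot suppresses the active signal.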